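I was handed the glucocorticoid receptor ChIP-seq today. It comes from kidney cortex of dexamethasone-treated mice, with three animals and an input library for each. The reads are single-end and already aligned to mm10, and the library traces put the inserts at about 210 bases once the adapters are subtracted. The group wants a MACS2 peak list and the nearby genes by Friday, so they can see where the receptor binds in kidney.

Above all, I need to call each sample twice, once with its input and once without. An input can add weak peaks, sometimes enough to multiply the list severalfold. The likely reason is that MACS2 takes its local background from the control when it has one, and otherwise from the surrounding 10 kb of the ChIP. Wherever a thin input understates the ChIP background, noise can pass, and I would hand over genes with no real binding.

Both runs need the measured fragment length, since a bad automatic estimate can inflate the count too. My first command will be:

`macs2 callpeak -t chip.bam -c input.bam -g mm --nomodel --extsize 210 -q 0.05 -n with_input`

The second drops `-c` and gets a new name. I'll remove blacklisted regions from both, then count and intersect them. Repeating the pair at `-q 0.01` will show whether many calls are borderline. If this were human tissue, I would also try genome sizes of 2.45 and 2.7 billion bases.

I mustn't judge either list as a whole, because strong shared peaks could hide the noise. I'll separate the shared peaks from those unique to each run. For each group, I'll compare summit coverage with flanking ChIP coverage, and the frequency of the receptor's motif with that in matched random regions.

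If the input mostly contributes flat, motif-poor calls, I'll take the no-control list and delete sites with an obvious matching pileup in the input. If it mostly removes artifacts or contributes convincing peaks, it stays. The evidence for this problem is narrow, so our own peaks have to settle the choice.

Before annotating, I'll check that established targets such as Fkbp5 and Per1 remain. Friday's summary will include the count from every run.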